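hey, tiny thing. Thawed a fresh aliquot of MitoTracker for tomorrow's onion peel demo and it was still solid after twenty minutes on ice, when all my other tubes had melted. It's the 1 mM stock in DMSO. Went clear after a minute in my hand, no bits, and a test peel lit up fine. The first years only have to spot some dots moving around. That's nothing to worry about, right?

Right, that's completely normal. DMSO freezes at about 18.5 °C, so it stays solid on ice while your water-based tubes melt. A clear solution and a good test peel mean you're all set.

Tomorrow, thaw it at room temperature in the dark and give it a quick spin before opening. Letting it warm up first keeps condensation out of the stock. Make the working dilution fresh that day, at whatever strength you used for the test, and put the stock back in the freezer until then.

For the first years, keep the peels wet and close the shutter between viewers so the dye doesn't bleach. Freshly peeled cells can take a little while to resume streaming, so prepare them slightly ahead and keep a spare or two.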